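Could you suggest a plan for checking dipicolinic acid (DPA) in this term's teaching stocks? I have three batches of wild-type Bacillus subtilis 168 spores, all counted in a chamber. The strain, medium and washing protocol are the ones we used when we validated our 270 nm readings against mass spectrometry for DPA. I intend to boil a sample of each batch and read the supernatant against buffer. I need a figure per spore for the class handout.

Boil an accurately counted sample from each batch, following your established protocol exactly. Your answer is divided by that count, so disperse any clumps before sampling.

Absorbance at 270 nm can mislead when an unfamiliar mutant or a new preparation method brings along other absorbing material. Spores with hardly any DPA may then read high even before heating, and each preparation needs an unboiled control and confirmation by terbium fluorescence. Your strain and preparation method, however, have already been checked against an assay specific for DPA, and you have changed neither. Your plan is sound as it stands.

After boiling, pellet the spores and take off the clear supernatant without disturbing them. Zero the instrument on buffer in a quartz cuvette, then read the extracts alongside DPA standards in that buffer. Dilute any sample that lies above the linear range.

Multiply each concentration by its dilution factor and the extract volume, and divide by the number of spores boiled. Put the mean and spread of the three batches in the handout.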